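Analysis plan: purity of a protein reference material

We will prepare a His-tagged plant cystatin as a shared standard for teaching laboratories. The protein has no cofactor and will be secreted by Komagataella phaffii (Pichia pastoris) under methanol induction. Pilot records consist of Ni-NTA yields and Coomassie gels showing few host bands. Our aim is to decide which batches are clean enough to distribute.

**Rationale.** Gels alone cannot qualify a batch, because this host can leave protein coated with yellow pigment that resists imidazole and concentrated salt. We will evaluate an on-column wash with lauryldimethylamine N-oxide (LDAO). Triton X-100 is excluded because it does not release the pigment. Support for LDAO is confined to nanobodies, so cystatin requires its own check.

**Preparation.** Two portions of PBS-dialyzed medium will be bound to Ni-NTA. The buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0. Both columns will receive 20 column volumes (CV) containing 20 mM imidazole. One will then receive 20 CV containing 1% LDAO, followed by 30 CV of buffer only. Elution will use 300 mM imidazole.

**Endpoints.** The primary criterion is undetectable absorbance across 350–500 nm, read against elution buffer at equal protein concentrations. We will also assess papain inhibition and look for cystatin in the wash by SDS-PAGE.

**Decisions.** LDAO will be omitted if untreated material passes. If it reduces activity, we will try 0.1–0.5% and rescan, since those concentrations are unproven.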